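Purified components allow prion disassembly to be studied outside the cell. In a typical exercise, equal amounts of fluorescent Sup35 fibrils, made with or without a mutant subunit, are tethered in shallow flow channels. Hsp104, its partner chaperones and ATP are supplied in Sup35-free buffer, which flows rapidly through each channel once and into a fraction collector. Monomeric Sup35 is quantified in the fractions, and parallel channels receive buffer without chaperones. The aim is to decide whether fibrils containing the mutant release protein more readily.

Before treating soluble protein as a measure of release, ask whether the aggregates can take it back. In cells whose translation has been stopped, fibril ends remain surrounded by monomer and continue to capture it. The soluble pool of a weak prion variant therefore falls, and extra release may merely flatten that fall. Such experiments require comparison with the wild-type decline and a test that inhibiting Hsp104 restores it.

In these channels, the incoming buffer contains no Sup35, and released monomer is swept away. Capture is proportional to the free monomer concentration, so it is negligible. There is no starting pool to be drained and no falling baseline to allow for.

The ordinary analysis therefore applies. Sum the monomer collected over a fixed interval, subtract the amount from the matching channel without chaperones, and divide by the amount of fibril protein loaded. Compare this fraction between fibril types across independent preparations. A reproducibly larger fraction means that the mutant fibrils release more protein under these conditions.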